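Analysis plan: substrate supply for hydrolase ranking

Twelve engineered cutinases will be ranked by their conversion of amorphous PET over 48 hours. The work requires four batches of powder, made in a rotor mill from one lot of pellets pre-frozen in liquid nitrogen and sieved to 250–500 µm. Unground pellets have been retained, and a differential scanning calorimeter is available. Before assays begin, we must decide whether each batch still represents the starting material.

Acceptance will depend on the mobile and rigid amorphous fractions (MAF and RAF) as well as crystallinity (Xc). Milling can shift MAF into the less degradable RAF while Xc stays constant, which would penalize enzymes assigned to that batch.

Powders and pellets will be dried at room temperature. Triplicate 5–10 mg portions will be scanned from 0 to 300 °C at 10 °C/min with heat capacity calibrated. Only first heatings will be analyzed, since melting erases milling history.

The primary measurement is ΔCp, the separation of the extrapolated heat-capacity baselines at the glass-transition midpoint. With the melting and cold-crystallization enthalpies, it gives:

- MAF = ΔCp/(0.405 J/(g·K))
- Xc = (ΔHm − |ΔHcc|)/(140 J/g)
- RAF = 1 − Xc − MAF

A batch must match the pellets within five percentage points for MAF and RAF and three for Xc. These tolerances are unvalidated and will be refined from replicate scatter. Because calorimetry can miss surface damage, we will also hydrolyze pre-frozen and deliberately uncooled powders of the same sieve cut and check whether product release follows MAF.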